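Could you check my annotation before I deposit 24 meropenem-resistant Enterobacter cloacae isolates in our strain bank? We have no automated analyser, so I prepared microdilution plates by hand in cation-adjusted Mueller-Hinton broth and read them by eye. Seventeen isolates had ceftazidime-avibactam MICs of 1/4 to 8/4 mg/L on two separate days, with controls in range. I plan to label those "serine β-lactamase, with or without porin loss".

Hold those labels until you have run NDM, VIM and IMP PCR on all 24. Metallo-β-lactamases escape avibactam, but they need zinc, and ordinary broth can supply so little that some producers read susceptible. Handmade plates share this weakness with analysers, and neither repeats nor routine controls expose it. The fraction missed differs between collections, so write "class B less likely, not excluded" for now. If a susceptible isolate is PCR-positive, test meropenem inactivation with and without EDTA before attributing its MIC to zinc. Its gene might be broken, which sequencing can show.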